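When you clean up nanogram amounts of peptides on carboxylate magnetic beads (SP2) for LC-MS/MS, adding polyethylene glycol (PEG) beforehand can more than offset the losses. With 10 or 250 ng of Arabidopsis digest analysed using a trap column, plain SP2 loses identifications, whereas SP2 with 0.01–0.1% mixed-length PEG gives more identifications and signal than even unprocessed digest. Treating PEG only as a contaminant forfeits that gain.

Hydrophobic peptides benefit most, so PEG probably limits adsorption to surfaces. It may act during clean-up, or leftover PEG may act later, in the vial or LC system.

SDS does not match this gain. At 10 ng, expect roughly a tenth more identifications than unprocessed digest with 0.1% PEG, but a small loss with 0.1% SDS. Raising SDS to 1% broadens peaks and costs about three quarters of identifications at 10 ng on a 15-minute gradient, whereas peaks stay normal with 5% at 250 ng on a 60-minute gradient. Lower input is a possible reason, but not an established one; running both inputs side by side on one gradient will settle it.

To use PEG:

1. Prepare a 2% aqueous stock containing equal parts PEG 200, 400, 600, 3000, 4000 and 8000.
2. Before SP2, add it to give 0.01% or 0.1% PEG in a 15 µL sample. Don't go to 1%, where the net identification gain disappears at 250 ng.
3. Run SP2. One working recipe uses 6 µL of 50 µg/µL beads, 399 µL acetonitrile, two 500 µL acetonitrile washes and two 54 µL elutions in 2% acetonitrile, with 0.001% PEG 20,000 in the final vial.
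4. At your working input, compare 0, 0.01 and 0.1% PEG against unprocessed digest, keeping the vial additive constant. Look for more identifications and signal without wider peaks.

Some PEG survives clean-up, so don't assume that the benefit carries over to injection without a trap, or that long-term use leaves the instrument unaffected. Check first with single PEG sizes, other organisms, buffers other than ammonium bicarbonate, or inputs below 10 ng.

Plain SP2 is still enough for identification counts at 10 µg, where PEG improves only signal. It also handles 0.1% SDS contamination at 10 ng with little loss.

For nanogram digests on a trap column, add mixed PEG rather than SDS before SP2, and keep the lowest dose that gives the full benefit in your comparison.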